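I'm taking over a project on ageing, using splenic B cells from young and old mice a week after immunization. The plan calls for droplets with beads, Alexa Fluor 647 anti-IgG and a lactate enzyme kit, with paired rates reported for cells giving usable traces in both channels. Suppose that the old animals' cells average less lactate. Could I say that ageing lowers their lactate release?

Requiring two good traces ties my lactate sample to the survival of a different reporter. Wherever cells and added chemistry can jointly damage that reporter, the cells help decide their own inclusion, and group averages may differ through selection alone.

That applies here. With the kit present, a large, variable fraction of B cells destroys Alexa Fluor 647 fluorescence, probably through oxidation. Their IgG can't be measured, and excluding them pulls average lactate down. I don't know whether age changes that fraction, but more fading in old mice could create the whole difference.

Before concluding anything, I'll run both ages with and without kit, imaging every ten minutes. Bead ratios can disguise the loss, so I'll score each occupied droplet's percentage decline from first to lowest later total intensity. Anything above the kit-free median plus three standard deviations gets flagged, with IgG recorded as unmeasurable. I'll report that fraction per mouse, compare lactate with and without those cells, and withhold the ageing claim if it depends on excluding them.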